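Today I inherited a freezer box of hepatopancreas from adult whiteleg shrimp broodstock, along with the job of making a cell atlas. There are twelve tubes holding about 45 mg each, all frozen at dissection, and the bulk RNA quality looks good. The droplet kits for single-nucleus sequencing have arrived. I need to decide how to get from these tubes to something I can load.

My habit would be Tween-20 lysis, but thawing in buffer already uncovers these nuclei, and detergent can make them unusable. My buffer will therefore contain only 5 mM Tris (pH 7.5), 75 mM NaCl, 11 mM MgCl₂, 0.5 mM CaCl₂ and 0.01% BSA.

Frozen tissue goes directly into 1 mL on ice. It gets a minute with scissors, 30 seconds with a P1000 and 30 with a P200. Successive 40 µm and 20 µm strainers then catch the debris. The timings are provisional, so I want to see smooth nuclei under the microscope before loading.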